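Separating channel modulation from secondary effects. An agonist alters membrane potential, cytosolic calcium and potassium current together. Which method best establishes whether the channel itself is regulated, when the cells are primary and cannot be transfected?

Use cell-attached single-channel recording with membrane potential and calcium both clamped. This preserves native signalling and needs no transfection.

Bathe the cells in about 140 mM potassium to bring their potential near zero, so that the pipette sets the patch voltage. To test for inhibition of a calcium-activated channel such as BK, hold calcium high with 1 µM ionomycin in a calcium-containing bath, buffered if necessary, and add agonist once activity plateaus. This provides activity to inhibit and stops a further calcium rise from masking the effect.

Otherwise, suppress calcium changes with a calcium-free bath containing 1 mM EGTA, after loading with 10 to 20 µM BAPTA-AM for 30 minutes, and pretreat with 1 µM thapsigargin if a rise persists. Removing calcium may disable signalling enzymes such as cytosolic phospholipase A2, so recheck a negative result with calcium held high. Either way, confirm with an indicator that the agonist no longer raises calcium.

Compare activity (NPo) and unitary amplitude before, during and after bath application, alongside vehicle controls. A persisting change shows regulation independent of changes in voltage and bulk calcium, probably through a diffusible messenger, though its physiological size may differ. If nothing happens, try agonist in the pipette, since local G protein coupling requires receptors within the patch.

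Follow up with inside-out patches at fixed calcium, applying the candidate messenger or kinase. These give tighter control and better evidence of action at the channel complex, but a negative result may only reflect lost cytosolic components.

If single openings are too small to resolve, use perforated-patch voltage clamp with the same calcium controls, isolating the current with a selective blocker.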